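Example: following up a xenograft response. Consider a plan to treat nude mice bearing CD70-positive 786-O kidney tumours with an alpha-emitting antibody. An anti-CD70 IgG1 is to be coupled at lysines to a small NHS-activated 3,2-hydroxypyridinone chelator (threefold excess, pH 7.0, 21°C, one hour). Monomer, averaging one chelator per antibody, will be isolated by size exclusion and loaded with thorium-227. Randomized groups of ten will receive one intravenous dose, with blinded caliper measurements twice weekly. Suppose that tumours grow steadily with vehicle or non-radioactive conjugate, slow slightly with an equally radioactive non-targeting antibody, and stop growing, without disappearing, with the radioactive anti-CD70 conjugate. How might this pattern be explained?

I first wonder whether coupling at lysines damaged CD70 binding. An IgG has roughly eighty to ninety lysines, mostly away from its binding sites. At one small chelator per antibody, substantial inactivation would require an unusually reactive lysine essential for binding. Such damage would also shrink the advantage over the non-targeting antibody, so it cannot explain that advantage.

Next I ask whether equal injected activity means equal background irradiation. The antibodies could clear somewhat differently, but both should circulate for days, leak passively into tumours and generate radium-223 that escapes the chelator. Turning slight slowing into arrest would probably require severalfold greater exposure, which antigen binding explains much more readily. The inactive non-radioactive conjugate also argues against CD70 blockade or immune recruitment being sufficient, even though nude mice retain natural killer cells.

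I therefore read this as CD70-targeted alpha irradiation. The antibody retains thorium-227 in the tumour, where alpha particles travel a few cell diameters and cause clustered DNA breaks. Passive uptake and circulating activity explain the control's slight slowing. Arrest without disappearance is reasonable after one dose: the 18.7-day half-life prolongs irradiation, uneven penetration spares some cells, and sterilised cells, stroma and debris still register in caliper measurements.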